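## Supernatant p24 and pellet p24 can give different answers

When you use capsid antigen to measure how strongly a host factor restricts virus release, clarified medium and pelleted material can give different fold effects. In transfected HeLa cells with endogenous BST-2, wild-type HIV-1 NL4-3 gives about 5–8 times as much p24 as its Δvpu mutant by ELISA of clarified medium. By ELISA of pelleted material, the difference can be about 20-fold. Reporting the clarified-medium ratio as a particle ratio could therefore misstate the restriction. Results differ between labs, so check this in your own system.

## Free antigen or sample handling?

Pelleting is a possible reason for the gap, but not an established one, since transfection, clearing speed, assay buffer and normalization also differ. A p24 ELISA detects free antigen as well as particles, so one possible explanation is that a smaller share of the p24 is pelletable when release is restricted. Alternatively, unequal transfection or poor recovery of the small restricted pellet could inflate the pellet ratio. Running both measurements side by side will settle whether pelleting makes the difference.

## Account for the p24 in each supernatant

1. Clear permissive and restricted supernatants at 800 g for 8 minutes, and save an aliquot of each as input.
2. Pellet equal volumes at 23,000 g for three hours.
3. Assay input, pellet and remaining supernatant with one ELISA in matched buffer.
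4. Check that the amounts in pellet and remainder add up to the input. If they don't, fix recovery or assay interference first.
5. For each condition, calculate the pelletable fraction, f = pellet p24 / input p24.

Then pellet ratio = clarified-medium ratio × f(permissive) / f(restricted), with both ratios taken as permissive over restricted. Unequal transfection shifts both ratios, so also measure cell-associated p24 and compare total production between the cultures.

## Where clarified medium is enough

Clarified medium is enough to show that Vpu increases release from HeLa cells, and it is the right sample when your question is total p24 released. Don't assume that the gap carries over to T cells, virus-like particles, other viruses or other restriction factors.

## Which ratio to report

If you have only clarified-medium data, call the result a fold change in supernatant antigen, and don't treat it as a lower bound on the particle ratio. If your claim concerns particle release, measure the fractions. When they are similar, the clarified-medium ratio matches the pellet ratio. When the restricted sample is less pelletable, it understates the pellet ratio, and when that sample is more pelletable, it overstates it. If the ratios differ, report both along with recovery.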